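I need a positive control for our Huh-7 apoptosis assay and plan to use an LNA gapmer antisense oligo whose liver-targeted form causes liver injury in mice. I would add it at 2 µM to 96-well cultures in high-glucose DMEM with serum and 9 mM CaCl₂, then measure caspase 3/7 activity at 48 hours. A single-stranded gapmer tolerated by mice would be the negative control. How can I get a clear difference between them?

Replace the glucose with 10 mM galactose in half your wells, using glucose-free DMEM and keeping 10% fetal bovine serum and 9 mM CaCl₂ throughout. In Huh-7 cells dosed this way, one gapmer with that mouse liability gives weaker caspase activation and markedly less death in glucose, so ordinary medium understates its toxicity. The split plate will tell you whether your sequence follows suit.

Put both controls and untreated cells in each medium. At 48 hours, subtract cell-free blanks and divide by the matching untreated signal. Switch to galactose if it widens the gap while untreated and negative-control cells stay healthy.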